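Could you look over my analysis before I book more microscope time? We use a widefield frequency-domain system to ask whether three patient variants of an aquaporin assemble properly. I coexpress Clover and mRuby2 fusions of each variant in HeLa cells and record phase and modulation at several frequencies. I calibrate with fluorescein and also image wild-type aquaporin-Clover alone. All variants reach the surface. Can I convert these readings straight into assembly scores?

You need three more dishes per session, one for each patient variant fused to Clover with no acceptor. Fluorescein calibrates the instrument, but it cannot tell you each construct's unquenched lifetime. A remote substitution can alter that lifetime by as much as energy transfer does, even with normal surface delivery. Phase measurements inherit the error just as photon counting does. How widespread this is remains unknown, and these dishes will settle it for your variants.

1. Record donor-only and paired cells with the same frequencies and membrane selection.
2. Compare the donor-only results. Sequence any construct that differs beyond replicate variation and record its emission. A spectral change calls for reviewing crosstalk, detection corrections and the Förster radius.
3. Fit the multifrequency data for amplitude-weighted lifetimes, then calculate E = 1 − τ(paired)/τ(same variant alone). Using wild type's denominator would make a longer-lived donor look assembly-defective.
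4. Titrate acceptor at low surface density, measuring expression and including a non-interacting membrane control.

Confirm any apparent defect independently, for example by co-immunoprecipitation.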